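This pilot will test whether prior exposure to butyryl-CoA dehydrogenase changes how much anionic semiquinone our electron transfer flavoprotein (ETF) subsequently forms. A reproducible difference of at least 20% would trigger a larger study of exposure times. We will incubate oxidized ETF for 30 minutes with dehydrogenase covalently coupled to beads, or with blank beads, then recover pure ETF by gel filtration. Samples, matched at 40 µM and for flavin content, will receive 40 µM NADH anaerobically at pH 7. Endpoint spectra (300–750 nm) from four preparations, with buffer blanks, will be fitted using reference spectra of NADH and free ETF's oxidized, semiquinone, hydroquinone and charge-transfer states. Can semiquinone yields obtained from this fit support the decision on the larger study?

The main question is whether reference spectra of free ETF describe what will be in the cuvette. The dehydrogenase is itself a flavoprotein, so carryover would add absorbance, accept electrons and possibly perturb ETF's spectrum through binding. Here, however, it is covalently held on beads, and the ETF is recovered pure by gel filtration. Free ETF is therefore the appropriate reference.

The beads could adsorb protein or encourage flavin loss, and the dehydrogenase could release FAD or bound CoA species. Blank beads control for the support, gel filtration removes released small molecules, and matching both protein and flavin content prevents a simple difference in cofactor loading from appearing as a difference in yield.

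NADH does more than supply electrons. It absorbs at 340 nm, overlapping the anionic semiquinone band near 370 nm, and its product, NAD+, can form a charge-transfer complex with reduced flavin. Both contributions are in the fit, and the broad wavelength range helps separate them. The dose is limiting, so yield depends on the electrons available, but both arms receive the same amount anaerobically and at the same pH.

Exposure might also leave a lasting chemical change in the flavin, which total flavin content would not reveal. A substantial population with a different spectrum should, however, leave structured residuals across 300–750 nm, so the planned data already bear on that possibility. A lasting change that alters semiquinone stability without altering the spectra is exactly what the pilot seeks.

As for sensitivity, if 10–20 µM semiquinone forms, a 20% change is 2–4 µM. With extinction differences of several thousand per molar per centimetre, that gives roughly 0.01–0.03 absorbance units in a 1 cm cell, which is measurable. Four preparations will show whether it is reproducible enough to justify follow-up.

I find that the fitted yields can support the decision on the larger study, and I recommend proceeding as planned.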